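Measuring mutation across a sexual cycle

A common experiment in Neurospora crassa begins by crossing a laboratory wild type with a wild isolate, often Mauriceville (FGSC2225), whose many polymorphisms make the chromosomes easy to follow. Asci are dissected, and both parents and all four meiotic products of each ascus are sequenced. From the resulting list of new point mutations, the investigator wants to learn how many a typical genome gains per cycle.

Most of these changes arise by repeat-induced point mutation (RIP), which attacks duplicated DNA before the parental nuclei fuse. Mauriceville carries a mutant rid gene and is largely RIP-deficient, even with a proficient partner. Expect about 5 mutations per cycle in its genome, against roughly 135 in a proficient one. Averaging the parents therefore halves the rate you want.

1. Check each parent's rid sequence, and test uncertain strains in a pilot cross.
2. Count each 2:2 mutation once per ascus, and assign its parent by flanking polymorphisms. List 3:1 mutations separately.
3. Sort mutations into duplicates (over 65% identity across at least 100 bp), their 400 bp flanks, and the remainder. Divide each count by the fraction of simulated mutations recovered in that class.
4. Divide each parent's corrected total by the number of asci.

Active RIP puts nearly 90% of mutations in duplicates, mostly as clustered C-to-T or G-to-A changes. Average only if both genomes show this pattern, and otherwise report the deficient one separately. Proficient strains vary widely, so a typical rate requires several crosses. Any duplication you want mutated also belongs in a proficient strain.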